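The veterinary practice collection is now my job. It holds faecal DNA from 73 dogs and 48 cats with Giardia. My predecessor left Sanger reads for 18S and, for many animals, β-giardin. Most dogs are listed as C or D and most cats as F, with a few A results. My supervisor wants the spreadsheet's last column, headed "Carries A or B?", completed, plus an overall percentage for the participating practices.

The decision that matters most is what earns a "no". Each PCR may favour one assemblage in a mixture, and 18S and β-giardin often both miss B. Matching F reads establish F, but that cat could also carry B. Clean traces won't help much, since mixtures often emerge only on comparing loci.

First, I'll choose the panel for coverage as well as yield. I'll keep 18S as the screen, checking that our fragment includes the 5′ positions distinguishing F, and use both β-giardin and glutamate dehydrogenase (GDH). GDH may amplify from only a minority, but it can expose infections the others miss.

Second, I'll run everything on every sample, including those whose results already agree. Triose-phosphate isomerase or assemblage-specific PCRs are reasonable extras, though I'd need to test them.

Third, I'll record every assemblage seen. F, F and B means a probable mixture, with no majority vote. Contamination or recombination can also cause disagreement, so I'll repeat surprises.

Fourth, I'll fill in the column. Reliable A or B anywhere means "yes". Only C, D or F, with the assays covering our blind spots failed or omitted, means "undetermined". That is where all the matching host-adapted pairs stand today. "No" means none detected after successful testing with assays able to reveal both A and B in mixtures.

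Fifth, I'll check our panel, because the evidence for these preferences is thin and our primers may behave differently. For each assay and assemblage, I'll divide the samples it detected by those detected by any assay, keeping cats and dogs separate. This overstates sensitivity, since infections missed by everything go uncounted. Known DNA mixtures will be a more direct check.

Finally, I'll report 100 × yes / 121 as a minimum percentage among these infected pets, with the undetermined count beside it. I won't borrow correction factors, and I'll explain that finding A or B doesn't prove transmission to owners.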